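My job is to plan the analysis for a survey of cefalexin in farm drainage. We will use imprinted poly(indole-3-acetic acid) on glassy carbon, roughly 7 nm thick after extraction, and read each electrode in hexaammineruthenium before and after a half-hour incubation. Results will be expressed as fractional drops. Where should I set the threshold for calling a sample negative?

Differences in electrode area are the obvious worry, but they cancel when each electrode supplies its own baseline.

What bothers me is treating an unchanged signal as proof that nothing has changed. Any response with a large reserve can absorb a loss and still look complete. I think of mice whose appetite receptor has lost sensitivity: given plenty of its activator, they eat as little as normal mice do, and the defect stays hidden.

My equivalent of that ample dose is a probe that reacts too easily. Hexaammineruthenium probably exchanges electrons across so thin a film regardless of bound drug, and the carboxylates don't repel it. I could derive a tight threshold from beautiful blanks and still call contaminated water negative.

So the threshold must wait for a probe that the emptied film still resists. This polymer shuts out hexaammineruthenium and ferrocenedimethanol before extraction, but both miss rebinding afterwards, whereas ferricyanide reports it. I'll switch to 10 mM ferricyanide in pH 7.4 phosphate and make sure that extracted peaks stay distinctly below bare. Then I'll calibrate from 10 to 1000 nM alongside non-imprinted films, set the threshold from blank incubations, and check that spiked drainage crosses it.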